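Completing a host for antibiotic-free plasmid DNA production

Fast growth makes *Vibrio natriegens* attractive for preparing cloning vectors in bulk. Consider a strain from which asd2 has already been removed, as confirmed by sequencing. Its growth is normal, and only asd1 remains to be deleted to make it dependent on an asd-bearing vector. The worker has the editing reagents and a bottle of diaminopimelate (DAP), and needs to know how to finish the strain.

Establish the vector, with asd constitutively expressed, before touching chromosomal asd1. Its copy must be free of the editing arms and any guide site. Then make the deletion on standard salt-supplemented agar and confirm it by external-primer PCR and sequencing.

The familiar *E. coli* route through a DAP-fed empty host is likely to yield nothing, because this species apparently cannot substitute supplied DAP for its own. Deficient uptake is suspected but unproven. Anyone needing an empty host should first switch off a tightly regulated complementing copy and test growth across DAP concentrations, with lysine, threonine and methionine present.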